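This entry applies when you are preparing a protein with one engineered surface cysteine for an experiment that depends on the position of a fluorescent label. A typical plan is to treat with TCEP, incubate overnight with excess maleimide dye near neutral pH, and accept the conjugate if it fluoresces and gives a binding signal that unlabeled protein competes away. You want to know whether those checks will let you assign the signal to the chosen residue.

Both checks can pass with the dye in the wrong place. An engineered cysteine can stay in a disulfide dimer through TCEP treatment, as in human cytochrome b5 T70C. Given tenfold dye overnight, even cysteine-free cytochrome b5 becomes labeled at its amino terminus and most lysine positions, and it still gives a binding signal that unlabeled protein reverses.

The following conditions give nearly complete, cysteine-only labeling of T70C. Other constructs can differ, so take each one through every check.

1. Reserve an untreated sample. Reduce the remaining protein with 10 mM DTT for 30 minutes at room temperature.
2. Desalt thoroughly into thiol-free buffer, because residual DTT reacts with the dye. Reserve a second sample.
3. Without delay, add a fivefold molar excess of dye. React for two hours at room temperature, then remove unreacted dye. Process a cysteine-free version alongside.
4. Compare the reserved samples on a nonreducing gel. Essentially all the reduced protein should run as monomer.
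5. Confirm that the cysteine-free version has taken up almost no dye.
6. Digest the conjugate with trypsin and locate the dye by tandem mass spectrometry. Permit adducts on lysine and the amino terminus as well as cysteine. For Alexa Fluor 488 C5 maleimide, use +698.099 and +716.110 Da. Do this even if you measure exactly one dye per protein.

If a band persists at twice the monomer mass, repeat the reduction with fresh DTT. Be especially wary if that band fluoresces, since a dimer linked through its only cysteines must carry the dye elsewhere.

If incorporation is weak, examine the reduction and DTT removal again. Do not compensate with extra dye or a longer incubation.

If you would prefer TCEP, adopt it only after a gel shows that it reduces your construct.

Accept the batch as site-specific when the map shows dye solely on the cysteine, and remake it if amino groups are labeled.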